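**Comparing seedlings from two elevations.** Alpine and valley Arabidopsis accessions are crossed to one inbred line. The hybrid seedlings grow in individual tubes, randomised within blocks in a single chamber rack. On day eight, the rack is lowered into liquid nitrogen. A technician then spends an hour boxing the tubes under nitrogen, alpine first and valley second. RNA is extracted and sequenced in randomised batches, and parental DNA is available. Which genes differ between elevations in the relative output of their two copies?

Collection order matters when living tissue is sampled over time, because two alleles can respond differently to changing conditions. Here every seedling froze at once. Transcription had stopped before boxing began, so the ordinary comparison is appropriate, with no order term and no new harvest.

Identify SNPs in the parents and phase them against the inbred. Swap alleles and remap to eliminate biased reads. In each seedling, use sites that show both alleles, reach ten reads and have an absolute log2 ratio under two, remembering that this excludes very strong real imbalance. Count each assignable read once per gene.

Fit log2(accession/inbred) = elevation + block with precision weights, allowing for any siblings from the same accession, and control the false discovery rate across genes. Check that each seedling's log ratios fall about evenly around zero, that variation exceeds counting noise, and that siblings match best where their haplotypes do.

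The resulting differences support cis-regulatory divergence in seedlings under these chamber conditions. Whether they help plants at altitude is a separate question.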